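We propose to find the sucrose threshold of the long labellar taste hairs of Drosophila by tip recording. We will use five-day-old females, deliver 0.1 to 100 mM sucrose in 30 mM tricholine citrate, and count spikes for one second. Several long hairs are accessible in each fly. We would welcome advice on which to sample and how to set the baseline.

A threshold is measured against a blank, so I considered whether yours could be a stimulus. An active control shrinks the apparent effect, as when a supposedly neutral nature video produces some of the detachment that psychologists are trying to induce.

For that to happen here, the solvent must evoke spikes that enter your count. It does on the bumblebee galea, where hairs 4–6 give water spikes that resemble sugar spikes and fade as solute rises, which defeats subtraction and confines threshold work to hairs 1–3. Your electrolyte, however, suppresses the fly's water cell, and is present at every concentration. There is no appreciable water response to subtract.

Sample all the accessible long hairs, with tricholine citrate alone as the blank. Account for fly and hair in the model, and report the lowest concentration that significantly exceeds the blank.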